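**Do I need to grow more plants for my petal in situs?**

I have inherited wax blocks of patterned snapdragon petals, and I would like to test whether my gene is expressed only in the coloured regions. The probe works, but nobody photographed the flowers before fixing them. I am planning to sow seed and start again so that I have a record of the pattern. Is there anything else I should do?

Writing off those blocks could cost you months, because the pattern may still be in them. Anthocyanins and aurones are soluble, so people expect fixation and dehydration to remove them. In snapdragon, however, both magenta and yellow can persist in wax and vanish only with dewaxing and the steps that follow.

Cut a trial section, mount and dry it, and view it unstained in brightfield with the wax still on. If the colour is distinct, proceed like this:

1. Photograph every section before dewaxing, with fixed exposure and white balance. Include veins or distinctive cells, and note position and orientation.
2. Review the pictures immediately, since there is no second chance.
3. Hybridize, including a sense control, and photograph the same fields.
4. Overlay each pair using anatomy, then mark colour and signal separately.

You then have pigment and expression in one slice, which even a fresh flower photograph cannot provide. The evidence for retention is only qualitative, so check fresh tissue before claiming accuracy to a few cells. Start over if your trial sections are blank or smeared.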